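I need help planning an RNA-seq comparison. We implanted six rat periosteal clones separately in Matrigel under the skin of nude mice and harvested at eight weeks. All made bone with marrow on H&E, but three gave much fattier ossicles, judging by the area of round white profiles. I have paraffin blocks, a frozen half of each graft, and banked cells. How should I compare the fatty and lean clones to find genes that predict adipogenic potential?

Validate the grouping before you sequence. Leftover Matrigel can leave round holes resembling adipocytes even at eight weeks, so your comparison could be sorting clones by gel clearance.

1. Stain paraffin sections from every clone for perilipin and frozen sections with Oil Red O. Paraffin processing removes the lipid that this dye needs. Include identically processed fat as a positive control.
2. Rescore fat using only perilipin-rimmed profiles backed by lipid staining. If controls work and both graft stains are negative, record non-adipocytic spaces. Gel is then the likely explanation, although only by exclusion.
3. Check any real adipocytes for a donor marker such as rat RT1a, since host fat cannot be credited to a clone.
4. Before entering marrow in your sample sheet, compare the cavities with femoral marrow. Look for mixed blood precursors, megakaryocytes and sinusoids, because inflammation also fills cavities.

Proceed if the clones still differ in confirmed donor fat. Otherwise, regroup them using a direct adipogenic assay, since cells that made no fat here may still be capable of it.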